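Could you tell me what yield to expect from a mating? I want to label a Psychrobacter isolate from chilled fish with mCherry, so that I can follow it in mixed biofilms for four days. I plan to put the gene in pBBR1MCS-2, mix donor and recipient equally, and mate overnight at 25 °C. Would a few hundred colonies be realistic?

That estimate assumes that a vector which is at home in many bacteria will be at home in yours. Colony counts reflect both arrival and inheritance, and when a cell can't propagate the incoming DNA, better delivery achieves nothing. Your yield could therefore be ample or zero, and zero would look misleadingly like poor mating technique.

Some Psychrobacter strains don't establish pBBR1MCS-2, although it can work once a native plasmid's replication region is added. That makes replication the probable obstacle. Reports conflict, and at least one strain takes the plain vector, so only a test will give you a number.

Before cloning mCherry, mate an empty shuttle with a native Psychrobacter replicon into your isolate, and count transconjugants per recipient. Confirm that you can extract the plasmid intact, and see what fraction of cells stay resistant after four days without antibiotic.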